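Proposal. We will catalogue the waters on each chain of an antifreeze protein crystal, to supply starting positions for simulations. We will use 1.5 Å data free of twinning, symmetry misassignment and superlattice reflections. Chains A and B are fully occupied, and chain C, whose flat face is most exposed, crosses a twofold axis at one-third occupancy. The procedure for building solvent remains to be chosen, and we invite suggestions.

Review. Readers will ask whether the resolution supports water placement, and 1.5 Å is ample.

My concern is that the catalogue assigns peaks to owners in a region with two mutually exclusive occupants. Averaged data merge such occupants, so ownership cannot be read from peak height. Around chain C, a supposed water may be an atom of its symmetry mate, or one of the mate's waters. The simulations would inherit an invented network.

Please specify that C and its solvent will be built at full occupancy in a provisional tripled cell. Choose a clash-free sequence of C, mate and vacancy consistent with the space group, and triplicate A and B. With a as the long axis, reindex to (3h, k, l). Preserve the free-R flags and extend them to reflections never measured, which makes REFMAC5 insert calculated terms and disentangle the chains. Keep the translated chains identical by recopying them each round, and use NCS restraints.

Unbuilt waters will look weak, and difference peaks will repeat in all three subcells, so allocate them by chemistry and contacts. Take both the catalogue and the deposition from the model collapsed to the true cell, with C and its waters at 0.33, refined once and checked against the original data.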